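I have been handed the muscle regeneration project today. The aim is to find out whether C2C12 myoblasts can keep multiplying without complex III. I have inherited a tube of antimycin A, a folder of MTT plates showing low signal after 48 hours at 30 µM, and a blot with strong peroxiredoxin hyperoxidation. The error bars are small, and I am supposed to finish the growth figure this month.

My first instinct is to add repeats, but what would they test? Anything peculiar to this tube would simply recur. Antimycin comes from fermentation, and a dose this high could bring out activities beyond complex III. The blot cannot reassure me, since lots can oxidize peroxiredoxins alike yet affect growth differently. That rests on slim H9c2 evidence, so I need to check C2C12 myself.

I will order two more lots, one from another supplier, and save this tube for comparison. Each run will contain all three at several doses, plus vehicle, in one serum batch. I will confirm that oxygen consumption stays blocked until harvest.

Enlarged cells could prop up MTT, so I will count nuclei and compute log2(final/initial) for each lot against vehicle, adding EdU and Annexin V/7-AAD. Then I will repeat in different serum.

If every lot arrests growth, and ideally myxothiazol does too, I can name complex III. If even one stops respiration while division continues, inhibition alone is insufficient here, and my figure must show that disagreement.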